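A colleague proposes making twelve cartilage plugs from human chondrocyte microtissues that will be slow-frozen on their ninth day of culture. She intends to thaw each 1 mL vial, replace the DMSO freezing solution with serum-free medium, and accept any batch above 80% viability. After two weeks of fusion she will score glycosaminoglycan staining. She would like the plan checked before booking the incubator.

A quick medium swap and a viability cutoff are the natural first choice, but a batch can pass with its surface cells killed by that very swap. The plugs would then stain weakly and carry enduring glycosaminoglycan-poor seams, most likely from dead cells buried at the junctions. She should thaw and wash at 37 °C, starting with 10 mL of DMSO-free medium at 90% fetal bovine serum per vial. Next come 50% and 10% serum, for five minutes each, and finally serum-free medium. Survival then approaches 100%. I recommend approval with that amendment.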